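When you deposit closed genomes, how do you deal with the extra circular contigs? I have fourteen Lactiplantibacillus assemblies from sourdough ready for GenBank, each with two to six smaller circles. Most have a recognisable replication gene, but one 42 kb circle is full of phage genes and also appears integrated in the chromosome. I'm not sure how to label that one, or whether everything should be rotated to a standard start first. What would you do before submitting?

I'd submit the real plasmids with their chromosome, one submission per isolate, and most likely leave out the 42 kb circle while keeping its integrated copy. It is probably a prophage that excises in some cells, so labelling it a plasmid would mislead.

To check, map the long reads back and look for reads spanning both chromosome junctions, and any crossing the empty insertion site. Well supported junctions confirm integration, while an empty site or extra phage coverage suggests excision or replication. If the two copies match, annotate the region as a prophage and mention the circular form in a comment. If most reads show an empty site, or the circle is actually a distinct phage, I'd keep it as an extrachromosomal element and ask the GenBank genomes staff how they want it labelled.

For the other circles, look for even coverage and reads across the join, and align each against itself and the chromosome. Small plasmids often assemble as doubled or tripled copies, which need trimming to one. Don't discard a well supported circle just because it lacks a recognisable replication gene. If you size selected or used a ligation kit, small plasmids may also be missing, and Plassembler can help recover them if you have short reads.

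Rotation isn't required, but it makes comparisons easier and avoids splitting genes. Dnaapler will start chromosomes at dnaA and plasmids at their replication gene. For any without one, choose an intergenic position. Polish once more afterwards to clean up the old join, and only then annotate.

Register one BioProject with fourteen BioSamples. In the FASTA headers, give each closed sequence `[topology=circular]` and `[completeness=complete]`, plus `[location=chromosome]` or a unique name such as `[plasmid-name=unnamed1]`. Check species assignments by average nucleotide identity first, because L. plantarum and its close relatives are easily confused and a mismatch can delay acceptance. Then request PGAP annotation and deposit the reads in SRA.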